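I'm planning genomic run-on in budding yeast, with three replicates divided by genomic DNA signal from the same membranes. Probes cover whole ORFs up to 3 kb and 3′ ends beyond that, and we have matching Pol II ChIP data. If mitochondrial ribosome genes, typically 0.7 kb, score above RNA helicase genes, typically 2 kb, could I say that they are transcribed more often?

Unequal probe loading is the obvious objection, but your genomic DNA division handles that. My concern is that the groups differ in size as well as function. When a score responds to a second property, groups that differ in it can separate for that reason alone. Ecologists meet this with land cover scores, which also reflect agreement among maps, so species in badly mapped places seem to shun every habitat.

Your second property is ORF length, and on these arrays it favours the short mitochondrial ribosome genes. Their lead could be partly or wholly artificial.

Even after normalization, run-on signal falls with length more steeply than ChIP signal does, possibly because polymerases move downstream during labeling. Treat that excess as an artifact. Removing only the jump at 3 kb would leave it in both groups. Convert each assay's log2 values to z-scores, and fit lowess curves against length separately for each probe design. Subtract the run-on curve's difference from the ChIP curve from each gene's run-on score, and claim only the lead that remains.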